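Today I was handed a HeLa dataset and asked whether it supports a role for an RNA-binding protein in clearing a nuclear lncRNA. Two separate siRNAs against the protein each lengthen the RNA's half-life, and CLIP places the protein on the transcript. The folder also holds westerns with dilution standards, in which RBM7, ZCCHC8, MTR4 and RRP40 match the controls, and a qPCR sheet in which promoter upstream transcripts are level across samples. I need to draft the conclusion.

I would hesitate if the knockdown had taken the decay machinery down with it, as SRSF3 knockdown does to the exosome adaptor NEXT in HeLa cells. Even a bound RNA could then be stabilized indirectly. Here, though, all three NEXT subunits and RRP40 are unchanged, and known NEXT substrates have not accumulated, so that explanation is unlikely. I can read the experiment in the ordinary way. I will report the half-lives with their uncertainty, include the existing controls, and write that the protein binds this lncRNA and promotes its turnover.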